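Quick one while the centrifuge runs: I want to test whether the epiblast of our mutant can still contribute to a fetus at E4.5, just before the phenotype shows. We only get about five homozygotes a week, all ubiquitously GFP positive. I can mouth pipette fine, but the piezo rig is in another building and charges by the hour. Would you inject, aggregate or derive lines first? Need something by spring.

I would inject. It tests the E4.5 epiblast directly, whereas a negative aggregation result would tell you little. An intact ICM this late needs its primitive endoderm placed against the eight-cell host, or that layer stays outside in place of trophectoderm and even wild-type chimaeras fail. Ubiquitous GFP won't show you which face is which, so you would need an endoderm reporter too.

You don't need the piezo to inject: a sharp bevelled pipette on any ordinary injection rig works for blastocysts. Otherwise, prepare everything beforehand and book about two hours weekly, ideally with an experienced operator, since learning could eat your deadline.

Flush donors early on E4.5, before they attach firmly. Dissect off the trophectoderm, keep it for genotyping, and remove as much primitive endoderm as you can. Loosen the epiblast with a few minutes in trypsin or Accutase, then inject three to five cells into each E3.5 wild-type blastocyst. Expect a few hosts per donor. Transfer into 2.5 dpc recipients, keeping donors separate and topping up with uninjected embryos. If you can't identify homozygotes beforehand, run a quick PCR while the injected embryos recover, so you only transfer useful ones.

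Score GFP at E10.5, checking fetus and yolk sac separately, because stray primitive endoderm colonises the latter. Treat wild-type littermates identically, as even normal E4.5 cells contribute modestly. Practise until those give chimaeras, then collect for four to six weeks, giving 20 to 30 mutant donors. Contribution shows that the cells are capable in a wild-type environment, while absence counts only if the controls worked.

As insurance, put one or two weeks' E3.5 embryos into 2i/LIF now. Allow about a month for genotyped lines, then check chromosome counts and test two or three per genotype. They give unlimited cells and aggregate well with eight-cell hosts, making them the best route if injection proves unaffordable. However, they test whether the gene is needed in ES cell descendants, and culture may rescue or select away your E4.5 defect.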